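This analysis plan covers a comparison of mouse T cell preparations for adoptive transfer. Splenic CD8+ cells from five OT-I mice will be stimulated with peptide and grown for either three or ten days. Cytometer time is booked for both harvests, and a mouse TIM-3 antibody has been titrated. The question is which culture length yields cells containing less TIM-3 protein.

Measure total TIM-3 alongside surface TIM-3 in every preparation. Antibody cannot enter intact cells, so a preparation storing the protein internally could look poorer while containing more. Label duplicate tubes on ice, fix and permeabilize them, then add the antibody again to one (total) and buffer to the other (surface). After subtracting matched backgrounds, calculate each mouse's late-to-early ratio for both readouts, and rank the preparations by total. Internal storage has limited support from human cultures and may not apply to mice, so verify the ranking by blotting whole-cell lysates.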